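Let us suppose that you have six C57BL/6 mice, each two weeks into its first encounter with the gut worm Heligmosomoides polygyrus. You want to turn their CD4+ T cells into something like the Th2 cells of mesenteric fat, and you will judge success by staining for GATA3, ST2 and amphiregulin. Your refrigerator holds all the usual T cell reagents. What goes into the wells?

Most of you will say anti-CD3/CD28, IL-4 and anti-IFN-γ. You would get a crowded plate and lovely GATA3 staining, with hardly any ST2 or amphiregulin.

Remember that the worm has done the priming. These cells need only IL-2 and IL-33. Put standard polarization on top of those two, and the ST2+ cells fall both as a percentage and as an absolute count. The chief culprit is anti-CD3/CD28. Perhaps it shuts down the response inside each cell, or perhaps the responders die or get crowded out. Leaving it out works regardless.

So take total CD4+ cells from spleen and mesenteric nodes, and plate half a million per milliliter in complete RPMI with 10% FBS. Give them 100 units per milliliter of human IL-2 and 25 nanograms per milliliter of IL-33. After five days, expect ST2 on just over half of the IL-4 expressers. If you need more and can accept a less studied product, add IL-25 and TSLP at 25 nanograms per milliliter each. It takes both. And leave the polarizing reagents in the refrigerator.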